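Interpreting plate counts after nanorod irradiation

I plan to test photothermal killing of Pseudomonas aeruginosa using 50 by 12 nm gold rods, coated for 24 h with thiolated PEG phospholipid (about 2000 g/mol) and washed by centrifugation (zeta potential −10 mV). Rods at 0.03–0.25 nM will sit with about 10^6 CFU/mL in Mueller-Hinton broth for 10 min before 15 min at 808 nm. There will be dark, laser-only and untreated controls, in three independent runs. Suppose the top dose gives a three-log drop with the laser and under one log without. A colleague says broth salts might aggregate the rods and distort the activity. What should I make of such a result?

Your colleague's concern applies mainly to rods stabilised by charge. At 0.25 nM you have about 1.5 × 10^11 rods/mL, so each meets another roughly every second, and unprotected rods could clump well within ten minutes. Yours, however, carry a PEG layer a few nanometres thick, whose steric protection survives broth salt levels. A zeta potential of −10 mV is normal for such a coating. Substantial aggregation is unlikely, and it would generally weaken absorption at 808 nm, reducing the killing. A spectrum after 25 minutes in broth would confirm this easily.

Residual CTAB, if used in synthesis, could be toxic, but your dark control puts toxicity without heating at under one log. Leftover surfactant would need a strong synergy with heat to explain the rest, which is unlikely after a day of ligand exchange and washing.

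The heat budget also works. Your top dose should give an absorbance of roughly 1 per centimetre, with about 10^5 rods per bacterium. You don't give the power, but as a rough example, 0.3 W absorbed in 200 µL would initially warm it by 20°C per minute. Even with losses, that can hold the broth at a lethal 50–60°C for much of the exposure.

Provided the laser-only counts stay near the untreated ones, I would read this as real photothermal killing, with irradiation adding more than two logs beyond the rods' dark effect. It most likely works by heating the whole suspension, so report the temperature, volume and irradiance alongside the counts.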